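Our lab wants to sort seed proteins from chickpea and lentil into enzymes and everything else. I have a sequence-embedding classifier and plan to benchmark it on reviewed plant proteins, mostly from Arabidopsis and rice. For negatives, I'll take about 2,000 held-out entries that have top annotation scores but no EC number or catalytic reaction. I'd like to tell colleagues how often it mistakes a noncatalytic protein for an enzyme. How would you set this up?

I would first find out what supports each negative label, because an empty reaction field doesn't show that a protein is inactive. A top annotation score only tells you that the record is thorough.

Among well-annotated microbial Swiss-Prot proteins picked by your rule, only about six in ten have support for a noncatalytic role, and some currently carry catalytic annotations. An embedding classifier gives the explicitly catalytic group its highest average enzyme probability and supported nonenzymes its lowest. That pattern isn't established for plants, so work out your own breakdown and don't subtract microbial proportions from your rate.

1. Fetch the latest records for all 2,000 proteins, including names, families, EC and reaction fields, catalytic Gene Ontology terms and caution notes. Leave model outputs out of this file.

2. Apply rules in a fixed order, starting with inhibitors, pseudoenzymes and noncatalytic subunits. A seed amylase inhibitor, for instance, must not become an enzyme because its name contains "amylase".

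3. Give each entry a grade. Explicit catalytic annotation earns "enzyme". A strongly suggestive name, family or tentative annotation earns "likely enzyme". A supported noncatalytic role, such as storage, with no sign of catalysis earns "nonenzyme". Anything with too little or conflicting evidence stays "uncertain".

4. Join the predictions to the file, and compare the four grades by size and average enzyme probability.

5. Divide the number flagged by the total number of negatives. Repeat with the enzyme and likely enzyme entries removed from both numerator and denominator.

If the fraction falls materially, your benchmark depends on questionable labels. The smaller value still isn't the true error rate, since annotations and embeddings both follow homology and could agree in mistaking an inactive relative for an enzyme.

Give your colleagues the overall figure as the share of plant proteins without enzyme annotation that were called enzymes, and attach the breakdown and the second fraction.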